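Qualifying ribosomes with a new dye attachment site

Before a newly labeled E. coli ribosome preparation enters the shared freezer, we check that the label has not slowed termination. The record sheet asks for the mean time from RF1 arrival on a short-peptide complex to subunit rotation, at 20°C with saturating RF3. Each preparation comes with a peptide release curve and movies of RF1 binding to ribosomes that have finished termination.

Most people would add the release time to the rotation time in those movies. That can fall tenfold short, because rebinding skips a slow, RF3-independent activation step.

1. Load complexes that still carry peptidyl-tRNA, so that activation is included.
2. Film for six minutes with dyes lasting about 300 s, since bleaching hides long waits.
3. Score first RF1 bindings separately. About 30 s is normal for very short peptides and does not imply label damage.
4. Run the reference preparation at the same temperature, because activation takes under a second at 30°C.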